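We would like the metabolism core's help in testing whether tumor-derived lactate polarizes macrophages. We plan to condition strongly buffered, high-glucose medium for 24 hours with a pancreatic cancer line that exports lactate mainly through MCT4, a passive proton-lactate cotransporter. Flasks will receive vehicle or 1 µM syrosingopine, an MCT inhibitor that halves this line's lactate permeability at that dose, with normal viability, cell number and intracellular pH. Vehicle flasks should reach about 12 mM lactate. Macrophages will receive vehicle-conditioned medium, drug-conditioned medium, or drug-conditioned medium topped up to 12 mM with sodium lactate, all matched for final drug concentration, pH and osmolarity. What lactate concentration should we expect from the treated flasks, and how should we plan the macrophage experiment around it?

The tempting estimate is 6 mM, but let's trace where the reading comes from. Lactate in the medium is what the cells made over 24 hours, less what they consumed or retained. Their volume is tiny compared with the medium's, so they can't hide the missing half inside. To get 6 mM, the drug has to roughly halve net production.

What you know is that it halves permeability. Export through a passive carrier depends on both permeability and the lactate and proton gradients. When you add drug, export dips, lactate builds up inside, and the steeper gradient pushes export back toward the production rate. Reports differ on how complete that recovery is, and in some lines output stays lower. Glycolytic cells turn over their lactate pool quickly, so that adjustment should take minutes to perhaps an hour, a small part of your incubation.

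Could anything prevent that recovery? Acidification could slow glycolysis, but intracellular pH is normal and the medium is strongly buffered. Cell loss is excluded by your counts and viability, and glucose should be plentiful. What remains is that higher internal lactate could saturate the remaining carriers or slow glycolysis by raising NADH relative to NAD. That is a real risk, but I would expect it mainly under much deeper inhibition, and nothing you describe suggests it.

So I expect close to 12 mM, perhaps slightly less, and I am fairly confident it will be well above 6. Your top-up would then add almost nothing, leaving three arms with nearly equal lactate. Identical polarization would say nothing against lactate, while a difference could reflect other secretions altered by the drug. Raising the dose might lower output, but probably by disturbing the metabolism you have so far preserved.

Before committing macrophages, let us assay 24-hour lactate from a few vehicle and treated flasks. Unless that shows a surprisingly large drop, build the experiment around direct removal. Compare untreated conditioned medium, the same medium dialyzed against fresh medium, and dialyzed medium restored to 12 mM lactate, keeping your pH and osmolarity matching. Dialysis removes other small molecules too, so it is the add-back that will tell you whether lactate is responsible.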